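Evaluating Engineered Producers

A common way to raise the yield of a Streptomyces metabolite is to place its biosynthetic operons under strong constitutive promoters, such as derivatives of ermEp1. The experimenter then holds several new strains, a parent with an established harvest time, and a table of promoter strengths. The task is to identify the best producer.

Give each strain its own harvest time. Replacement can shift production onset from around 12 h to around 24 h and extend accumulation by days, so the parent's schedule can hide an improvement. This delay is not established across systems and must be measured. Assay product and biomass in triplicate every 12 h, more often between 12 and 30 h, for at least 96 h and until production levels off. Use reporter fusions to determine separately when each promoter acts, how strongly, and how the operons compare. Select on product, because strengthening every operon can lower yield.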